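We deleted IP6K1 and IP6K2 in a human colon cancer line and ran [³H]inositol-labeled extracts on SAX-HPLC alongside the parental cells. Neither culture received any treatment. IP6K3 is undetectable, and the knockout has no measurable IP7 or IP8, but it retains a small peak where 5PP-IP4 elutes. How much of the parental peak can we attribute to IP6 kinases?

That peak apparently forms when 5PP-IP4 co-elutes with another species, so it can be largely IP6K-dependent yet survive in part after complete knockout. Using standards and fine fractions, integrate it apart from the earlier I(2,3,4,5,6)P5/I(1,2,4,5,6)P5 peak, whose rise in knockouts can mask the fall. Normalize to lipid counts and calculate R, knockout divided by parental, in at least three parallel labelings. Attribute 1 − R to IP6Ks and call the remainder unidentified. This underestimates the share if the remainder rises after deletion. Trust your own R, since the precedent is one cell line.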